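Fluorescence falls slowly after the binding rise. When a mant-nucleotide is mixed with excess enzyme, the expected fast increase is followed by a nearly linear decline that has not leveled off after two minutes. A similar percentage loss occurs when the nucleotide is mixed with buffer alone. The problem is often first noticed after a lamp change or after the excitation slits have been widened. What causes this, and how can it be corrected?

This is almost certainly photobleaching of the mant group. The same fractional loss without enzyme rules out a step in the enzyme mechanism, and a new lamp or wider slits deliver more light to the small volume in the observation cell.

To confirm it, take a shot with the excitation shutter closed for most of the run, opening it briefly at the beginning and end. Bleaching stops in the dark, so the decline should largely disappear. If it persists, check for lamp drift, allowing about 30 minutes of warm-up, and for leaking valves that let solution creep through the cell.

Narrow the excitation slits to a bandwidth of about 1 to 2 nm, or add a neutral density filter, until the buffer control is acceptably flat. Recover precision by averaging more shots and collecting emission through a 400 nm long-pass filter. For long recordings, use an automatic shutter between readings if one is available. The fast phase can be recorded separately with wider slits, since little bleaching occurs within a second.

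Any remaining decline can be corrected by dividing the background-subtracted trace by a normalized buffer control recorded with identical settings. Bound and free nucleotide may bleach differently, so a small slow phase should be trusted only if its rate is independent of light intensity.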